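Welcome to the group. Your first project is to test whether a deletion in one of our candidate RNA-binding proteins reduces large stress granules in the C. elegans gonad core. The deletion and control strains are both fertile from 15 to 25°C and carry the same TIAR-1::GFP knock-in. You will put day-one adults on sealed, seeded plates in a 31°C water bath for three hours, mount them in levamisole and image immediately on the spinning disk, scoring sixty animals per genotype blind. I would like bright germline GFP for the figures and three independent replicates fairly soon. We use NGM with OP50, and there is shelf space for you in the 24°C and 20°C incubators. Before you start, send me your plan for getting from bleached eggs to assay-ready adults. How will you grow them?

The 24°C shelf is tempting, because we would get adults sooner and warmth often helps germline transgenes stay expressed. Both strains are fertile there, so sterility is no objection. But growing worms warm for brightness is mainly a remedy for transgenes prone to silencing. Ours is a knock-in, and we have no indication that it needs that help. The time saved is also less than a day per cohort, which matters little if we stagger the replicates.

Next we should consider what makes 31°C a stress. Heat shock conditions are conventionally set for worms raised near 20°C, and the response depends on the temperature the animals are used to. Growth at 24°C would shrink an eleven degree step to seven, and could raise their heat tolerance beforehand. With a severe shock we might not care, but 31°C is fairly mild. We would risk controls with few large granules, leaving little room to detect a reduction. Treating both genotypes alike would not rescue that, and neither would scoring sixty animals blind. We don't know that induction would weaken, but we gain very little by taking the chance.

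Could 20°C mislead us instead? The GFP might be somewhat dimmer, but large granules concentrate the signal and should suit the spinning disk. Starvation during synchronization could add a stress of its own, but we can hatch the eggs directly on food. The deletion might also slow development despite normal fertility, so we should match animals by stage, which costs only a round of picking.

I'm confident that 20°C is the better choice. We will bleach well-fed mothers maintained at 20°C, put the eggs straight onto NGM with plenty of OP50, and grow both strains side by side at that temperature. About two days later we will pick mid-L4 animals to fresh plates and assay them 24 hours afterwards. Separate bleaches on different days will give us our three replicates, each kept at 20°C until it enters the bath.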